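A hasty reader, seeing certain genes rise in zebrafish larvae after days in a kinase inhibitor, would decide that the kinase represses them. But those genes can fall at first, and phosphorylation of the kinase's target recovers despite daily fresh drug, possibly through feedback. The late sample no longer represents inhibition.

Likewise, a social stress test repeated weeks later can stop provoking rumination, perhaps because its novelty has gone, although heart rate still rises. In both cases, delivering a challenge again does not guarantee its original effect.

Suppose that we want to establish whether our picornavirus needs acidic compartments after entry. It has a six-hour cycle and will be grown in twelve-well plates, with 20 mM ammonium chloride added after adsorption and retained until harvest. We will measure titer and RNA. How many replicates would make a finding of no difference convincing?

No number would suffice. Cells long bathed in drug correspond to the larvae and the returning volunteers, and their yield may understate sensitivity. In one picornavirus, continuous treatment leaves final yield normal, while the same dose introduced during exponential growth sharply lowers titer and RNA. Compensation is possible, but so is damage from a sudden pH shift. Replicates sharing one schedule all miss the effect, so allocate wells as follows.

1. Locate the exponential rise on a synchronized growth curve.
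2. Start separate wells after adsorption and about hourly through the plateau.
3. Match control medium changes, harvest together, and replicate the whole series.
4. Calculate log10(treated/control) for each start.
5. Call acidification dispensable only if no addition has an effect despite verified neutralization.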